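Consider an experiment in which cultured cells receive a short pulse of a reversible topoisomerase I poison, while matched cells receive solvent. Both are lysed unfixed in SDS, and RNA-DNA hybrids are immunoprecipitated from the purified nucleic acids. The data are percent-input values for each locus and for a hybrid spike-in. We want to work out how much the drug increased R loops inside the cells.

DRIP counts only those hybrids that survive extraction. After dividing by the spike-in, the signal is proportional to H × S, where H is cellular hybrid abundance and S is the surviving fraction. Therefore:

Measured ratio = true ratio × (S in treated cells / S in controls).

The two ratios agree only if survival is equal. However, the poison holds Top1 on cleaved DNA beside the induced hybrids, and SDS destroys the enzyme before it can rejoin the strand. The remaining nicks appear to let those hybrids unwind. Survival thus falls mainly in treated cells. If it halved, a true doubling would read as no change. A spike-in added after extraction cannot correct this.

To bring the survival terms together, close the nicks while the enzyme still works. Remove the drug, rinse with PBS, give all samples 15 minutes in drug-free medium at 37°C, and then lyse.

The nick mechanism is inferred, and H may drift during the wait. Check the interval against immediate lysis in your cells, and report it alongside the pulse length.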